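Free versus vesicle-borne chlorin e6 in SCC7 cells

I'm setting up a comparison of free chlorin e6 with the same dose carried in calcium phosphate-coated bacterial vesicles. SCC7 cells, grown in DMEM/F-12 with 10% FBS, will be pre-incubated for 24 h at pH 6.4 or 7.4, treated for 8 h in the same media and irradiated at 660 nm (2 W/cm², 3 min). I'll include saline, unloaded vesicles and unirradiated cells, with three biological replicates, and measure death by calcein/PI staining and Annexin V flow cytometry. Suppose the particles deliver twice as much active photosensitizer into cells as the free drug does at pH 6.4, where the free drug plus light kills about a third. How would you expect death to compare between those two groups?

Killing depends on how much singlet oxygen is generated inside the cells. Both groups receive the same light, and the particles are stipulated to deliver twice as much active photosensitizer, so release and quenching are already accounted for. With the free drug killing only a third, there is room to see an increase.

One concern is that 32 hours at pH 6.4 could itself kill or sensitize cells, inflating the effect credited to the particles. Both groups share that medium, however, so acidity alone cannot create a difference between them. To conceal one, it would have to cause most of the death seen with free drug or bring both groups near complete killing. The latter is excluded by the one-third figure, and the former would be obvious in the pH 6.4 saline wells. Those wells provide the right baseline, while unloaded vesicles reveal any added carrier toxicity.

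The light dose is also high, at 360 J/cm², so heating or oxygen depletion might compress the difference. Water absorbs weakly at 660 nm, and the survival of two thirds of the free-drug cells argues against overwhelming thermal damage. Oxygen depletion and bleaching could make the gain less than proportional, but erasing it would require the free-drug group to be fully oxygen-limited already, which is unlikely for a monolayer under shallow, aerated medium.

The particle group should therefore show clearly more death at pH 6.4, with more PI-positive and Annexin V-positive cells and fewer calcein-positive cells. As a rough guide, exponential survival would fall from two thirds to two thirds squared, giving about 55% death against 33%. Photodynamic survival curves often have a shoulder, which could push death to two thirds or more, so an exact doubling should not be expected. Floating cells should be collected with the attached ones so that this killing is fully counted.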